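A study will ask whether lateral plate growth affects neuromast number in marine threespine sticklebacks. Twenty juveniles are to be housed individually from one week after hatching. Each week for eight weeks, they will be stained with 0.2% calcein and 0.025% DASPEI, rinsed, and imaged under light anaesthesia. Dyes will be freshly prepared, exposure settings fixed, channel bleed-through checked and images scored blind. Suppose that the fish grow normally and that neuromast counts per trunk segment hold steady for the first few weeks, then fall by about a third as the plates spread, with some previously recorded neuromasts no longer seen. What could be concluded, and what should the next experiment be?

A count here is really a count of spots that take up DASPEI and stand out from their background. Normal growth argues against general ill health, fresh dye rules out ageing stocks, and blind scoring limits expectation bias. Following known positions within segments also means that growth spreading the organs apart cannot easily explain the fall. Nor should they be disappearing into canals, since threespine stickleback neuromasts are superficial.

The difficulty is that the background changes with the very thing being studied. Calcein accumulates in mineralizing bone, is replenished weekly, and has a spectrum that overlaps DASPEI's. Trunk neuromasts sit on or close to the developing plates, so a small spot that was obvious over unmineralized tissue could vanish against a bright plate. A bleed-through check on young or lightly labelled fish could pass without representing week eight, and fixed exposures would not preserve contrast. That would produce steady early counts followed by apparent losses exactly as the plates spread.

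There is also a risk that repeated staining affects the hair cells. Calcein binds calcium, which their transduction apparatus needs, and DASPEI labelling depends on functioning cells. The stable early counts argue against a simple acute effect, but leave cumulative injury possible. Real loss remains possible too, though even that would only coincide with plate growth, since age and treatment number rise together.

All that could be concluded is that fewer neuromasts were detectable. Manipulating plate development next would be premature, because removing plates would also remove the glare and could falsely confirm the idea.

The next experiment should be to fix these fish and examine the mapped positions with a hair cell antibody in far red, using confocal sections, alongside age-matched siblings that were never stained. If the missing organs are present, the decline was a detection failure. If they are absent only in the repeatedly stained fish, the procedure is implicated. If both groups lack them at plated positions, developmental loss is credible, and a comparison with low-plated fish becomes worthwhile.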